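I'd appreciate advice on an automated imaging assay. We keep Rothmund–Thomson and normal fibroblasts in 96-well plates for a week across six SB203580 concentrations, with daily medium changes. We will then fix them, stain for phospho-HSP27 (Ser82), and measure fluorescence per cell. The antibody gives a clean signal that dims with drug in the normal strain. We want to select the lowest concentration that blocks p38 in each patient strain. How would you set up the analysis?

Anchor your dose selection to a companion MK2 blot. The microscope reads the same Ser82 site as a western, and kinases outside the p38 pathway can modify it. Patient wells may thus stay bright with p38 already inhibited, pushing you toward excessive doses. Dimming in normal wells cannot rule this out.

1. Grow larger dishes of every strain with vehicle and each concentration, on the same schedule as the plates. Collect them young and still dividing.
2. Immunoblot for total MK2, the immediate target of p38, with good separation at 45–50 kDa. Staining wells for total MK2 cannot reveal this mobility shift.
3. Verify that vehicle produces two bands. Otherwise the comparison cannot be scored.
4. Select the lowest concentration at which the slower, activated band vanishes and the faster one stays. You can plot upper/(upper + lower) intensity, although no cutoff has been validated.
5. Compare your fluorescence curves with those blots, and keep imaging as an inhibition readout only for strains in which the two fall together.

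The mismatch is known only from a little qualitative blotting, so that last comparison is how you learn whether your strains share it.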